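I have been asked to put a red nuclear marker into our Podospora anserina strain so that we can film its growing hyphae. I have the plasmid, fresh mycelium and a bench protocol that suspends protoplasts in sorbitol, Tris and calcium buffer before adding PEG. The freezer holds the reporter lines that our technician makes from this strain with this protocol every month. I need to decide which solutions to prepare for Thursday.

Do I need to question the sorbitol? In a fungus with no working protocol, the sugar in the buffer and PEG solution can decide whether transformants appear at all. Ilyonectria, on limited evidence, can respond to mannitol while nearly failing in sorbitol or sucrose. For an untried fungus, I would therefore compare sugars by transformant count. But those monthly reporter lines show that this very strain transforms in these very solutions, so a screen would solve nothing. I will make the usual sorbitol buffer and PEG solution and follow the bench protocol.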